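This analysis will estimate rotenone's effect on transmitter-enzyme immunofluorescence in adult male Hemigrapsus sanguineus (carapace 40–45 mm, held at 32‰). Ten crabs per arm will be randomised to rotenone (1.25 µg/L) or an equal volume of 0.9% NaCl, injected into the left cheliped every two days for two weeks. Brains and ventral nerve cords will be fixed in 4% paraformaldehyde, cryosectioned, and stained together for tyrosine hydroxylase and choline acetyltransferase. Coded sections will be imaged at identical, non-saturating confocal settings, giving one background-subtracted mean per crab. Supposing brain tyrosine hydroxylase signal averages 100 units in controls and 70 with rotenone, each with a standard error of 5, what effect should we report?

From the crab's side, the fortnight consists of about seven episodes of capture, restraint, air exposure and puncture, each followed by two days of recovery. Handling provokes a stress response over minutes to hours, and repeated injury could alter catecholamine metabolism and perhaps tyrosine hydroxylase staining. Controls may therefore differ from undisturbed crabs. However, both randomised arms undergo the same procedure, so this shared effect cannot itself create the gap. To explain it, injury would have to fall much more heavily on the rotenone arm, and nothing described suggests that.

Each injection also delivers fluid of roughly 300 mOsm into haemolymph of roughly 950 mOsm. Tissue near the needle briefly experiences dilution, but a small bolus mixes into a much larger volume before reaching the brain, and this shore crab tolerates wide salinity changes. The exposure is again equal between arms. Enzyme abundance also changes over hours to days, so the final minutes of capture and dissection are unlikely to erase or produce a 30% difference before fixation.

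The comparison therefore holds. The difference is 70 − 100 = −30 units, with a standard error of √(5² + 5²), or about 7.1. With 18 degrees of freedom, the 95% margin is 2.10 × 7.1, or about 15 units, and t is about 4.2.

The report should state that rotenone lowered mean brain tyrosine hydroxylase immunofluorescence by 30 units relative to saline-injected controls (95% confidence interval 15 to 45 units lower, p < 0.001, ten crabs per arm). This is a 30% reduction under this injection regimen. It describes immunoreactivity, and does not by itself establish neuron loss or reduced dopamine content.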